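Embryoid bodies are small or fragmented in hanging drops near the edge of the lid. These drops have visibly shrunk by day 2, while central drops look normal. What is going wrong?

Your edge drops are evaporating. As they lose water, salts become concentrated and stress or kill the cells, leaving small or broken aggregates. The outer drops suffer first because they sit closest to the gap where air enters the dish.

Cover the bottom of the dish with sterile PBS, about 10 ml for a 10 cm dish, and keep drops at least 1 to 1.5 cm from the rim. If you use 20 microlitre drops, increase to 25 or 30 with the same cell number. An outer ring of medium-only drops adds protection. Invert each lid as soon as it is finished, since drying starts in the hood airflow.

If you already use a PBS reservoir, suspect the incubator. Fill its water pan, move dishes away from the door and fan, and put them in a loosely covered box with an open dish of sterile water. Avoid airtight sealing, because the medium needs CO2 exchange.

To check the fix, compare edge and central drops just after spotting and at 48 hours. Early shrinkage points to the hood, and later shrinkage to incubation. If it persists, use low-attachment U-bottom plates with PBS in the outer wells.

From this batch, collect only the normal central drops individually, as rinsing the lid would mix in stressed bodies that may differentiate differently.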